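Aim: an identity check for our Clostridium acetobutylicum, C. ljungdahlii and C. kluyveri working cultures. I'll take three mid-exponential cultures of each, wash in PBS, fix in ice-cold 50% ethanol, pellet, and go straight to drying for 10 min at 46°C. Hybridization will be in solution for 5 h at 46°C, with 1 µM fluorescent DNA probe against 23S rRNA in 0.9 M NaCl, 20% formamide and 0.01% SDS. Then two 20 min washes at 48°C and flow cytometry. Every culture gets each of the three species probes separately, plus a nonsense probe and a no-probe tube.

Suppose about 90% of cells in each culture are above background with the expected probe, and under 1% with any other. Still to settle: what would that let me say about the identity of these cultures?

Picture one of your cells leaving mid-exponential growth, full of ribosomes. During the PBS wash it loses its nutrients and may meet oxygen, so its metabolism stalls, but a few minutes is too short to lose most of its rRNA or form a spore. Cold ethanol then kills it and permeabilizes its membrane, leaving the ribosomes inside. From that point it cannot respond to anything, and the sequence you are testing is preserved.

It next dries without passing through a graded ethanol dehydration series. If dehydration helps draw probe inward on rewetting, skipping it could weaken labelling behind a thick Gram-positive wall. However, the cell has already been exposed to ethanol and dried, and it now spends five hours in warm detergent with abundant small probe, giving diffusion ample time. Poor entry would have to leave much of the population at background to undermine the check, and your 90% positive result shows that it has not. It could contribute to the dim remainder, but would not create a species-specific pattern.

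During the warm washes, loose and mismatched probe leaves while matched probe stays bound. Nonspecific retention or autofluorescence would show in the nonsense, no-probe or other-species tubes. Each probe also works on its own target, so its failure to label the other two species is meaningful.

You can therefore say that each culture consists predominantly of the expected species, with no swap and no cross-contamination by labelled cells of the other two above roughly 1%. The unlabelled 10% is compatible with dim cells and debris, although this assay does not identify it or prove purity. Nor does it distinguish strains or very close relatives sharing the probe site. As an identity check among these three working cultures, your result stands.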